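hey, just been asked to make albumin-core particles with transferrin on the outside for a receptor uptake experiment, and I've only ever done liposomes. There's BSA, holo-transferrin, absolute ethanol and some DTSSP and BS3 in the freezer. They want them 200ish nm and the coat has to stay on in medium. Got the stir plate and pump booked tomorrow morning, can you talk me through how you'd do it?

Make the cores first, then coat them, using BS3 for both because DTSSP can be cleaved by reduction. Dissolve 20 mg BSA in 1 mL of 10 mM NaCl, pH 8. Stirring at 600 rpm, pump in ethanol at 1 mL/min until milky, usually 3 to 4 mL. Add 2 mg freshly dissolved BS3 and stir for two hours.

Spin at 15,000 g for 15 minutes and resuspend in 2 mL of 10 mM HEPES, pH 7.5 (no Tris yet). Check the size. If it's too big, remake with less BSA or higher pH.

Add 2 mg holo-transferrin, then 0.5 mg fresh BS3. After an hour, quench with 50 mM Tris and wash twice. Recheck size in medium, and use uncoated cores and excess free transferrin as uptake controls.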